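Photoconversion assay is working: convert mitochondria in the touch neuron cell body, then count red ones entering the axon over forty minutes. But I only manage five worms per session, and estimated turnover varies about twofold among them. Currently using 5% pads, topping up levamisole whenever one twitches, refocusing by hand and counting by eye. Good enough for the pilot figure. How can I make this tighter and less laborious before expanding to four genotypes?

Drop the levamisole top-ups first. The drug can raise the fraction of mitochondria moving and may inflate turnover estimates, so uneven dosing could add scatter. Its effect on entry counts is uncertain, so compare with and without it. Try 10% agarose with 0.5 µl of 0.1 µm polystyrene beads, sealed against drying. If you need drug, fix the dose and exposure time across genotypes.

Mount six to eight synchronized worms together and use multipoint acquisition with autofocus, revisiting each every 20 to 30 seconds after checking against a fast recording for missed entries. Without a motorized stage, short z-stacks still spare you refocusing.

Count blind from Fiji kymographs at a fixed distance from the soma, and measure red signal just after conversion to account for differences in labeling.

Some scatter will remain, as counting noise alone easily gives twofold differences at ten events per worm. Start with about fifteen animals per genotype, including all four genotypes in every session, and keep the pilot data separate.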